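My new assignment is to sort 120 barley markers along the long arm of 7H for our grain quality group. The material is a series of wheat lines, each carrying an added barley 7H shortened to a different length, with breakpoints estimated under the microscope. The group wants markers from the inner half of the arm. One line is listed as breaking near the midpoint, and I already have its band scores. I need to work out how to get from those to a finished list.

These scores come from a chromosome that broke and was then stabilized, and a band tells me only that its target survived somewhere. A distal piece can be reattached while remaining too small to see, as in wheat 4AL-13. If my midpoint line has one, copying out its positives would put distal markers in the inner half. Fresh DNA would repeat the mistake, and one distal control would probably miss the piece. I don't know how common this is in barley stocks, so the panel will have to tell me.

First I'll confirm the arm, using the intact 7H addition, the wheat parent without it, and the telosomic additions.

The step that matters most is adding independent lines that keep more of the arm. I need at least two, including one broken just past the midpoint, and I'll run the whole series for any important gene. A shorter chromosome alone won't help, because absence there would simply look like a position between the two breaks.

Then I'll check nesting, since whatever survives a large deletion should survive every smaller one. A marker goes on my list only if the midpoint line and all the longer lines have it. It is distal if the midpoint line lacks it and the others are consistent.

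If it is present in the midpoint line but missing from longer ones, I'll suspect a retained fragment and place it from the other lines. Lone exceptions get retested. Many markers sharing an exception indicate a rearrangement and get their own bin.

With 120 markers, I can also reorder the lines to minimize nesting violations. The microscope estimates are provisional, so close breakpoints may swap and some bins may be almost empty.

Finally, I'll check the placements against the barley assembly before anyone picks flanking markers.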